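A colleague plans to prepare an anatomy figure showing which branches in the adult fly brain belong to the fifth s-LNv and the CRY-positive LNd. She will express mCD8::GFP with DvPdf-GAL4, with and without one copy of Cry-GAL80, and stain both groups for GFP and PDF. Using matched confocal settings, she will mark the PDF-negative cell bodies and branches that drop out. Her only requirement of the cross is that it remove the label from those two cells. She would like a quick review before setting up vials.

The plan is sound. One copy of Cry-GAL80 removes DvPdf-GAL4-driven GFP from the fifth s-LNv and from the driver's single CRY-positive LNd, and their projections lose the label too.

This combination causes trouble when someone takes it to remove every CRY-expressing neuron. The PDF-positive s-LNvs keep their GFP, even though they are generally considered CRY-positive. An experiment that credited all remaining signal, or a remaining behavioral effect, to CRY-negative cells would therefore be unsafe. If it required those s-LNvs to be excluded, the first thing to try would be adding Pdf-GAL80 and imaging the result.

Her figure depends only on the loss of label from the two evening cells, and she is scoring PDF-negative structures. The s-LNv dorsal projection will stay visible beside the branches that vanish, and the PDF stain already in her protocol will identify it. Whatever keeps GFP on in those neurons has no bearing on her comparison.

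She needs no extra transgene and should set up the crosses as written.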